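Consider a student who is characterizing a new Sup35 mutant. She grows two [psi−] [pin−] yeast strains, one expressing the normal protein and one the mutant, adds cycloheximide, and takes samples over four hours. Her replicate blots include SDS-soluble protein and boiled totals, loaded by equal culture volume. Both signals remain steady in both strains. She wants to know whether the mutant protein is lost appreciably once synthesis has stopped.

Compare each time point with its own starting value, and read the steady signal as protein that has persisted. You would need more caution in cells carrying weak [PSI+]. There, prion aggregates keep collecting monomer after translation ends, so the soluble pool normally shrinks. A flat mutant trace can conceal extra release, and you would test it against the wild-type decline and with Hsp104 inhibited.

Her cells, however, are [psi−]. They have no Sup35 prion aggregates to capture monomer or to release it, so those opposing flows cannot explain the flat trace.

She should confirm that the bands lie within the blot's linear range and that the drug stopped translation. She then divides each signal by its time-zero value and plots the fraction remaining, with uncertainty across replicates. Values near 1 for both soluble and total protein mean that she detected no loss over four hours. A guanidine arm would add nothing to this question. She can report that both proteins are stable over that interval, while leaving slower turnover unresolved.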